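Two contacts hold the adhesion protein vinculin shut. Weaken just one and it still refuses to form droplets with its partner talin, because the other contact keeps it closed. Judged by droplets alone, the weakened contact seems irrelevant.

Lamins, which line the nucleus, stay there both by assembling into a mesh and through a lipid anchor. A mutant that assembles poorly can look normally placed while its anchor holds. In each case, a surviving support conceals the loss.

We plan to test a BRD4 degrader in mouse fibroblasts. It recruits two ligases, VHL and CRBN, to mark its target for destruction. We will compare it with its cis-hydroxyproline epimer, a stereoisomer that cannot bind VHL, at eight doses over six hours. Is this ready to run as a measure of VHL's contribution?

Here too, one support is removed and only the outcome is scored, so the remaining one can cover the damage. CRBN is the anchor, and VHL risks being undervalued.

Unlike the protein examples, this control may also change the effective dose. An epimer can match or beat its parent despite a substantial VHL contribution, probably by reaching higher levels inside cells. The evidence is thin, so treat this as a suspicion in fibroblasts.

Revise the plan to test the unchanged parent in matched wild-type and VHL-knockout cells. Also measure both compounds' CRBN engagement in live and lysed cells. Equal binding in lysate, with stronger epimer engagement in live cells, would suggest extra exposure.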